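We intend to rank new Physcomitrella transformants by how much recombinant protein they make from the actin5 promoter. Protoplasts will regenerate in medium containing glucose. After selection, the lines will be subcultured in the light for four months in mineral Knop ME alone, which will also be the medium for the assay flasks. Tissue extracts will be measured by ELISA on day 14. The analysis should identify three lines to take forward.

A hasty verdict would dismiss the ranking because glucose appears in the protocol. Sugar does sharply reduce measurable product in one known actin5 producer when the protonema being assayed has been growing in it. Our lines leave glucose behind four months before testing, so the sampled tissue will have formed without it. An ordinary screen is appropriate.

1. Start three flasks per line with equal amounts of protonema, matched for time since subculture. Include the untransformed parent.
2. Randomise shaker positions under even lighting, and harvest and weigh all cultures on day 14.
3. Extract at a fixed ratio of buffer to tissue. Assay duplicate dilutions against a standard curve on each plate, using the parent to establish background.
4. Calculate product per gram and per flask. Report each line's mean and spread, counting flasks as the replicates.
5. Repeat the assay on the leading lines from a fresh subculture.

We will keep the regeneration recipe unchanged and advance the three lines with the highest reproducible total product.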